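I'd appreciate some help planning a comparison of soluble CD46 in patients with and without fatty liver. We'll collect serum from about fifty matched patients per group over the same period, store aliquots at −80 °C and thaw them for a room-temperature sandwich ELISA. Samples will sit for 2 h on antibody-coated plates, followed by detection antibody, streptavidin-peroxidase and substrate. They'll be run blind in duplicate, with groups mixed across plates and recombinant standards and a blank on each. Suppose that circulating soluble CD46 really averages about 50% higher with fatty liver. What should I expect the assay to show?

The colour in this assay reflects peroxidase retained by molecules that bridge the capture and detection antibodies. Heterophilic antibodies or rheumatoid factor can form that bridge without CD46, but strong interference usually affects only occasional sera and is reduced by blocking immunoglobulin in the diluent. It would have to be widespread or concentrated in one group to overturn the comparison.

Signal could also be hidden by complement, since CD46 binds C3b and C4b, and coated antibody can activate complement in serum. However, these CD46 interactions are weak compared with antibody binding, and dilution reduces activation. Equal proportional losses would preserve the ratio, while erasing it would require about one-third lower recovery specifically in fatty liver samples, which is unlikely. Dilution linearity and spike recovery in a few sera from each group would check this.

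Without a real difference, the groups should give similar distributions, because collection, storage and plate effects are shared.

The assay should therefore show soluble CD46 averaging about 1.5 times higher with fatty liver, provided samples fall within the standard curve. Individual values will overlap, but with a roughly assumed between-patient variation of 40–50%, fifty per group should detect the difference clearly. Absolute concentrations will depend more on the recombinant calibrator than the ratio will.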